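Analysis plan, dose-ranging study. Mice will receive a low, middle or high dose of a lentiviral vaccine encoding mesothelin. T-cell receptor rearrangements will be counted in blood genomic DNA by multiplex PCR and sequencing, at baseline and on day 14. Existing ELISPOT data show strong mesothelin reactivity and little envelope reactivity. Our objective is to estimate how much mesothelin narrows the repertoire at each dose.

Each dose will have a sequenced empty-vector arm, matched for dose, production, route and schedule. Raising the dose also adds vector material, which alone can narrow the repertoire about as much as vaccine, despite weak envelope ELISPOT.

At equal depth, we will compute D = exp(−Σ p ln p), where p is clonotype frequency. The endpoint is the vaccine-minus-control difference in mean per-mouse log10(D_after/D_before). Secondary endpoints, which may discriminate better, are V/J usage and the summed frequency of clones above 1%. Similar declines will not be read as vaccine failure.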